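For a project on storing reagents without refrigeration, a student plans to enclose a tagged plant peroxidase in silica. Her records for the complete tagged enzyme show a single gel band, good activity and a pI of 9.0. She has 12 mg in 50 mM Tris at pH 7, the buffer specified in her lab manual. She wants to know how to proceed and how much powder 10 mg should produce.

Question 1. When would the manual's buffer be a poor starting choice?

It would be a poor choice for a protein that is acidic or near neutral overall, even one containing a basic domain. Such proteins can give virtually no collectable powder in Tris, probably through weak attraction to anionic silica. For them, 50 mM glycine at pH 7.4 is the first thing to try.

Question 2. Does that concern apply to her enzyme?

It does not. The pI of 9.0 includes the tag, so the whole molecule is positive at pH 7. She should follow the manual and use Tris.

Question 3. What should she do, and what yield should she expect?

She should run the customary 1 mL pilot at 1 mg/mL, adding prehydrolysed tetraethyl orthosilicate at 1:50. An hour later, she spins at 14,500 × g, washes with water and subtracts the protein in both liquids from the input. With capture confirmed, she scales up, filters and dries. Her 10 mg should give roughly 25–35 mg of powder.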